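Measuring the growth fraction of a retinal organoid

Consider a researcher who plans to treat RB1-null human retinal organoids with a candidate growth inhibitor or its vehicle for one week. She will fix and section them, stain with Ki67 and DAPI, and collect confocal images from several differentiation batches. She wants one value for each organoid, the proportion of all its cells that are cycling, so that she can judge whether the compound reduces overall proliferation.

The counts in such images arise from two nuclear signals. DAPI binds DNA and shows every nucleus, while Ki67 is present in cycling cells and largely absent from resting ones. The ratio of the two counts estimates the growth fraction.

Trouble arises in RB1-null organoids when cycling cells are assigned to neuronal types. Proliferating cone precursors express SNCG and PROX1, so counting ganglion or horizontal cells requires a cone marker read in the same cell. This researcher, however, is asking about all cells together. A cycling cell belongs in her numerator whatever its lineage, and Ki67 with a nuclear stain is sufficient.

The procedure has five steps.

1. Assign organoids of the same age to compound or vehicle within each batch, and fix them together. This keeps differences in maturity from passing for a drug effect.
2. Collect evenly spaced sections from a random starting point, and choose fields using DAPI alone. Sampling deserves the most care, because proliferation is patchy and choosing bright Ki67 regions inflates the estimate.
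3. Stain both groups in one run and image them with the same settings. Include a section without primary antibody to show the background.
4. Segment nuclei in the DAPI channel, inspect crowded areas for merged objects, and apply one Ki67 threshold with the treatment labels concealed.
5. Sum the counts across fields for each organoid, and calculate the growth fraction as 100 × Ki67+ nuclei ÷ all nuclei. Fields from one organoid contribute to a single value, as they are not independent replicates.

She should then compare treated and vehicle organoids, allowing for batch, and give the difference with its confidence interval. The two-stain design can go ahead unchanged, and a consistently lower fraction in the treated group should be reported as reduced overall proliferation.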